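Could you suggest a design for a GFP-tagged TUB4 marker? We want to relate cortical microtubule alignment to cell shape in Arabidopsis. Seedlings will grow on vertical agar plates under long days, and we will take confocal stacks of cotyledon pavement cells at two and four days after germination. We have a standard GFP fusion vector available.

Your measurement relies on cells building a labelled component into their own scaffolding, so I first checked which cells you mean. The same fusion can be assembled in one organ and left soluble in another, where intact arrays then go unseen. For wild-type GFP-TUB4, the troublesome organ is the root, and strong labelling there comes from replacing Thr166 with alanine.

Cotyledons are aerial tissue, where the wild-type fusion does label microtubules, so the conventional design suits you.

Take about 1.5 kb upstream of the TUB4 start codon as your promoter, and put GFP at the N-terminus of the full-length cDNA. You need no special linker or introns. Select lines with clear filaments and normal growth, as for any marker. Keep the tubulin wild type, because shoot imaging does not require T166A.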